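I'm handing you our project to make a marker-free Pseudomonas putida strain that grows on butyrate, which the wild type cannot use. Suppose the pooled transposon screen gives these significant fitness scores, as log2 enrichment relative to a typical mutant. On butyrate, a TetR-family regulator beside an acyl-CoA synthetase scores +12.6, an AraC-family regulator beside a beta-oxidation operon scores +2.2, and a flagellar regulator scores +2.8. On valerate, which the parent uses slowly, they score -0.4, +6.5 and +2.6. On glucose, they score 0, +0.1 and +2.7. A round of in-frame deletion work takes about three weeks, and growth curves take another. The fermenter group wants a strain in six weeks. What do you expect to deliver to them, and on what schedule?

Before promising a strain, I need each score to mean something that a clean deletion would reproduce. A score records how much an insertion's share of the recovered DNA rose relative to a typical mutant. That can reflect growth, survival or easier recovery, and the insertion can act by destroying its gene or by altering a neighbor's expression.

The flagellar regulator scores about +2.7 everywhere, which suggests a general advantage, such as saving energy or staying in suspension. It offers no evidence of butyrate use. The AraC score of +2.2 is similar in size, but it vanishes on glucose and rises to +6.5 on valerate. With a beta-oxidation operon next door, that suggests the intact regulator holds back short-chain fatty acid oxidation. A deletion will test whether simple loss reproduces the benefit.

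What does the TetR score promise? Losing a likely repressor beside an acyl-CoA synthetase should improve butyrate activation. However, its reference is a typical mutant that cannot grow, so +12.6 could describe a strain far too slow for a fermenter. The two regulators appear to govern consecutive steps, and opening activation may just move the bottleneck to oxidation. Single insertions cannot reveal what opening both would do, and even an AraC deletion that fails alone could matter in combination.

Adding that deletion after testing TetR would take us to week eight. I would therefore build both in-frame singles and the double in the first three-week round, starting the double immediately because it needs two edits. Replicated butyrate curves against the parent follow in week four and decide which strain goes.

I would tell the fermenter group to expect the marker-free TetR and AraC double deletion by week five, with week six in reserve. It is the best bet, though unproven, and a single that grows just as well would replace it.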